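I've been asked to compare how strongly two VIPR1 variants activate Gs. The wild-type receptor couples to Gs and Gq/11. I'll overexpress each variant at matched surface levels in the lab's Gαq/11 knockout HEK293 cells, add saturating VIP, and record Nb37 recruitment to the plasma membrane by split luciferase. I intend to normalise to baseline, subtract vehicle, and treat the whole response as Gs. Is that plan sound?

My first thought is that Nb37 can overstate Gs with overexpressed VIPR1, because it also reports a signal that depends on Gq/11 activation. In parental HEK293 cells, I would need paired YM-254890 and DMSO wells to deal with that.

But these cells lack Gαq/11, so neither variant can generate that extra signal. An inhibitor would have no target, and the untreated VIPR1 response can be read as Gs. The plan is sound. I'll process the traces as intended and compare the variants directly.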